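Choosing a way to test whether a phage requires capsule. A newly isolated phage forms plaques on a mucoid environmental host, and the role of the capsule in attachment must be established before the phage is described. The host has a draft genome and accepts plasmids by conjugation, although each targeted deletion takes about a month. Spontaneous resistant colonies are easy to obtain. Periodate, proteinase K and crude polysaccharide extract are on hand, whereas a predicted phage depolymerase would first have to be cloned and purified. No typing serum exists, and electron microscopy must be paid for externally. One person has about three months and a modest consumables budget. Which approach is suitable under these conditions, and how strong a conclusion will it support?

I would use spontaneous resistant mutants, backed by sequencing, adsorption assays and complementation. This fits three months and can show that capsule is required for efficient attachment to this host.

1. In weeks 1 to 3, isolate one resistant colony from each of 10 to 20 independent cultures and restreak three times to remove phage. Check capsule by India ink and an alcian blue gel or uronic acid assay, if the parent gives a signal.
2. Meanwhile, compare adsorption using about 10⁸ cells/mL at an MOI of 0.01, with a cell-free control. Sample at 10 and 60 minutes, stopping productive hosts before progeny appear. Also test parent cells treated with periodate (10 to 100 mM, two hours, dark) or proteinase K (0.2 mg/mL, two hours), alongside buffer controls. Loss of binding only after periodate suggests carbohydrate, but cannot distinguish capsule from other surface glycans. Inhibition by crude extract has the same limitation unless mutant extract fails to inhibit.
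3. In weeks 3 to 6, sequence the parent and four to six mutants. Favour lesions in at least two different capsule-specific genes, such as glycosyltransferases, because sugar precursor defects can also alter LPS. If the host is Gram-negative, compare LPS profiles.
4. In weeks 6 to 11, complement one or two mutants by conjugation. Measure capsule, adsorption and plating efficiency in three independent cultures against empty vector controls.

If all three are lost and restored together, you can state that capsule is required for efficient adsorption and infection, and is probably the primary receptor. This does not prove direct binding or exclude a secondary receptor.

A rough mutant that still binds may retain enough capsular polymer for attachment. This varies between strains and may not apply to yours, so check whether binding tracks high-molecular-weight material on the gel before calling it capsule-independent.

A targeted deletion is the fallback if the mutants carry only regulatory or multiple mutations, so design it early and start by week 6. If resistant mutants retain capsule, sequence them anyway, since they may reveal another receptor. Purifying the depolymerase is worthwhile mainly if the genetics fails or you want to claim its activity. Save any microscopy money for virion morphology.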